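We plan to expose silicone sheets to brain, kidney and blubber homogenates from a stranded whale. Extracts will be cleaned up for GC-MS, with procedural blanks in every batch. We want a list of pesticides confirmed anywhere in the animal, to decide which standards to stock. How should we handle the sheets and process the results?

Laboratory contamination is the obvious worry, but your blanks cover that.

More interesting is that each extract merges two sources, pesticide in the polymer and pesticide in absorbed lipid. Assigning both to the polymer overstates its concentration, and unevenly: uptake seems to be about twice as high in kidney as in the fattier brain. Anyone comparing organs closely should correct each sheet by its own weight gain.

That error needs a quantitative claim to act on, and you are making none. A pesticide that arrives in lipid still came from the whale, so it belongs on your list. Wipe, rinse and extract the sheets as usual, without measuring their gain, and list every compound that meets your identification criteria and clearly exceeds the blanks.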